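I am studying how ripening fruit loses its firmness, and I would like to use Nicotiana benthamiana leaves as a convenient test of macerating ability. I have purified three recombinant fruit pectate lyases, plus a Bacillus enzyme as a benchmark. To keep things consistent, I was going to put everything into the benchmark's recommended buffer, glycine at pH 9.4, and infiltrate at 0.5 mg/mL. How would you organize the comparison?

That pH 9.4 buffer was chosen for your benchmark, and it could nearly silence a fruit enzyme whose optimum lies elsewhere. Start by measuring all four activity profiles on polygalacturonate at 235 nm, across pH 3.8 to 10. Then dialyze each protein at its own optimum, avoiding phosphate and keeping dose and calcium equal. Judge every patch against an adjacent one given only the corresponding dialysate, which reveals buffer injury. Few leaf data exist on this effect, so retain your glycine series to gauge it for yourself.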